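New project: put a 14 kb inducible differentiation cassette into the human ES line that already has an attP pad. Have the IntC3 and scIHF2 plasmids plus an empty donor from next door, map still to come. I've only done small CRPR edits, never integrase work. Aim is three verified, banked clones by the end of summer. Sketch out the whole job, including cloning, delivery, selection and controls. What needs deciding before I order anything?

First get the donor sequenced and the pad's map, because they determine the design. Before ordering, settle these points:

- Check the att sites. A single attB integrates the whole plasmid. An attB/attL vector also tends to go in whole, but through attL, so convert it to a minicircle beforehand to remove silencing-prone backbone.
- Choose an unused marker, ideally promoterless if the pad supplies a promoter. Entry through attL would leave a promoterless marker behind attB silent, so if your donor still has both sites, delete attL or give the marker its own promoter.
- Confirm the cassette includes its transactivator, preferably under CAG. Leaky induction will select against good clones.

Then allow roughly 14 to 16 weeks:

- Spend four on cloning in a stable strain at 30°C, sequencing and endotoxin-free preps. Meanwhile, run a kill curve and a small reporter pilot.
- Nucleofect a million cells per reaction, starting around 3 µg donor and 1 µg each of IntC3 and scIHF2, with ROCK inhibitor. Run several reactions, plus mock and no-integrase controls.
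- Select from day three and pick 24 to 48 colonies about two weeks later.
- Allow four weeks to verify both junctions, cassette integrity, copy number by ddPCR and loss of helper plasmids. With a two-site donor, screen for both routes and for backbone, since the preference may differ in ES cells. Test differentiation with and without inducer.
- Check karyotype, pluripotency, identity and mycoplasma, then bank ten vials per clone and test a thaw.

Carry six clones and freeze backups early. If only the small reporter integrates, suspect delivery and try less DNA or a stem cell lipid reagent.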